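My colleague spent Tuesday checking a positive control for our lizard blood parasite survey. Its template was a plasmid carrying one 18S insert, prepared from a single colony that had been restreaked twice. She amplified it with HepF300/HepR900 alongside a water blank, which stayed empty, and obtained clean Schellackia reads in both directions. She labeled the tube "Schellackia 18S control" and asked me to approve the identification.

I approved it. Had the template been lizard blood DNA, this result would have left Hepatozoon status open, because these primers preferentially copy Schellackia when the two occur together and can still produce a clean trace. I would then have requested a hemogregarine-specific PCR.

Her template, though, was a purified clone with a single insert. Whatever the donor lizard carried, cloning isolated one sequence, leaving no second parasite template to outcompete. The agreeing reads identify that insert, and the tube can go into use as labeled without another assay.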